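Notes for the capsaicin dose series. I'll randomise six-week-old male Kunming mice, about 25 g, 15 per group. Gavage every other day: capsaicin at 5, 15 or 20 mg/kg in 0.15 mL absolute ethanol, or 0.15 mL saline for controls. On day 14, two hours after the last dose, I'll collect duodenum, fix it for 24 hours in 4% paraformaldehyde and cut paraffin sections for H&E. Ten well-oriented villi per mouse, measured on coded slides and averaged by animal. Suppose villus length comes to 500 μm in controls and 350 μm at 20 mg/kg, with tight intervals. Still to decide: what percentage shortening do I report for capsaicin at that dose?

Capsaicin barely dissolves in water, so it needs a solvent, and the gut is exposed to both. A comparison isolates capsaicin only if the solvent is harmless or the controls receive it too. I would wonder about mucosal injury even with repeated DMSO, but my solvent is absolute ethanol, and my controls get saline.

Is there enough to matter? Each 0.15 mL contains about 0.12 g of ethanol, or roughly 4.7 g/kg in a 25 g mouse. Undiluted ethanol strips surface epithelium within minutes, and the duodenum is next in line after the stomach. I would be giving about seven doses and collecting tissue two hours after the last, before villi could fully recover. That pushes towards shorter villi and could account for much or all of the difference. Coded slides and tight intervals cannot separate the two exposures.

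So I can't report any percentage for capsaicin itself. The drop from 500 to 350 μm is 30%, but it describes capsaicin plus ethanol against saline. Differences among the three doses could suggest a capsaicin effect in ethanol-injured gut, but would not supply the missing zero-dose baseline.

Before starting, I'll switch to a mild vehicle, such as corn oil, and give controls the same volume on the same schedule. I'll then calculate shortening at 20 mg/kg against that vehicle group.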